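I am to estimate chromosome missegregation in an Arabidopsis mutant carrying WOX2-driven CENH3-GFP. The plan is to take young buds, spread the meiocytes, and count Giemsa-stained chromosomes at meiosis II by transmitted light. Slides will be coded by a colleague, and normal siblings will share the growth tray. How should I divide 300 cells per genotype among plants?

Scoring bias is the obvious worry, but coded slides deal with that.

I am counting small objects in cells that may contribute optical signals themselves. Such signals mislead when they enter the measurement, as when fading wood hydrolysate masks bacterial growth in turbidity readings. Arabidopsis meiocytes and young spores can contain a green autofluorescent dot that passes for a centromere until the mid-uninucleate stage. Reports vary, so GFP counters should check nontransgenic buds and use late uninucleate spores, where WOX2 labels one decondensed nucleus.

That error requires fluorescence imaging, however, and I will be looking at stained chromosomes in bright field. I can keep the young buds, score 100 cells from each of three plants per genotype, and treat plants as the replicates.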